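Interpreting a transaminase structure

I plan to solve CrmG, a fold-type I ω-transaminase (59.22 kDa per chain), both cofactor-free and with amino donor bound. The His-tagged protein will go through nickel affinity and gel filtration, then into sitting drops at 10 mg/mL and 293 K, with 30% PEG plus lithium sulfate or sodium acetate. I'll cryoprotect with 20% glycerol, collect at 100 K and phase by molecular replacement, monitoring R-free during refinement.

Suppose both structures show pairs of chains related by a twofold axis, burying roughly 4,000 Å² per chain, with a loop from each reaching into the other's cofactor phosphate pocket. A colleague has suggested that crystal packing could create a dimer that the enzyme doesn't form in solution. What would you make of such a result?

Your colleague's concern is reasonable in principle, because concentrated protein in 30% PEG forms contacts that would not survive dilution, and a twofold axis alone proves nothing. However, packing contacts typically bury a few hundred square ångströms per chain, occasionally 1,000 or somewhat more. Your interface is several times that size, and it appears both without cofactor and with donor bound.

The loops are even more telling. Fold-type I transaminases build their active sites from two subunits, with the partner chain helping to hold the cofactor phosphate. An accidental contact would have to reproduce this conserved catalytic arrangement, which is very unlikely. The cofactor-free enzyme could dissociate more readily at high dilution, since the cofactor helps tie the subunits together, but that would concern the dimer's stability without making the interface an artefact.

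I would read this as the biological homodimer, with two active sites shared across the interface. Your planned gel filtration offers a free check, since a dimer should elute near 118 kDa rather than 59 kDa, but the structures already make a strong case.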